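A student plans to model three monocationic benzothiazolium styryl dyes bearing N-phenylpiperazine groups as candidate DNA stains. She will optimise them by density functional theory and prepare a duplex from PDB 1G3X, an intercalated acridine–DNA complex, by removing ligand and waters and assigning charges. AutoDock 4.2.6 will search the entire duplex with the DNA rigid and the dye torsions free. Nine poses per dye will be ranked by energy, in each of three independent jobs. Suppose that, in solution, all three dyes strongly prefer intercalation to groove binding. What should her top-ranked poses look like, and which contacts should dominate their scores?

A rigid duplex cannot open to admit a dye, so the first question is whether the receptor already has an intercalation site. Ordinary B-DNA would force the dyes into a groove whatever their real preference. Here, deleting the acridine leaves two base pairs roughly 7 Å apart, with the helix locally unwound. Provided she uses the duplex that held the intercalator, a whole-duplex search can reach this cavity.

The flat benzothiazolium styryl unit fits such a slot, whereas the puckered piperazine is better accommodated outside it. AutoDock has no explicit stacking term, but rewards face-to-face contact through its van der Waals term. A single positive charge adds modest attraction to the phosphates, and the dyes offer little hydrogen bonding. Groove poses may score fairly close, given the approximate scoring function.

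Her top poses should therefore show **the chromophore intercalated at the vacated acridine site, with the phenylpiperazine projecting into a groove. Van der Waals contacts with the flanking base pairs should dominate the scores**, with a smaller electrostatic contribution.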